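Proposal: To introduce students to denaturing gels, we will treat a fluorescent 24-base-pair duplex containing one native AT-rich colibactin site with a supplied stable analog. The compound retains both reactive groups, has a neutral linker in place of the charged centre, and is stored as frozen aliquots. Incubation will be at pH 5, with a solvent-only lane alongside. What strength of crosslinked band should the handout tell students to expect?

Review: The substrate was picked for one molecule, but will be offered to another that lacks a part used in site selection. It is tempting to predict the same winner by a smaller margin. Yet a part that rewards one site may also penalize the alternatives. Taking it away withdraws the reward and the penalty together, and the old winner can finish behind.

Colibactin's charged centre is drawn to the AT-rich minor groove and clashes with guanine amino groups, so it probably does both jobs. Your only duplex is the one that stands to lose, and students would blame their technique or the aliquots.

Expect a faint band. This analog reverses the natural preference, crosslinking GC-centred sites robustly and the native site minimally, despite keeping its reactive groups. The linker isn't proven to be the sole cause, since the evidence involves a mixture of forms and a different pH from the natural product's assay.

Please add matched single-site duplexes with one and with both central pairs changed to GC. Use the double substitution as the positive control, and pilot an exposure that leaves it short of saturation. Have students report crosslinked intensity over crosslinked plus uncrosslinked intensity, and tell them that the ranking belongs to the analog alone.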